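Conditions vigorous enough to prepare or reveal a molecule may also remake it, and the new form is easily accepted as the expected one.

In protein crystallography, the oxygen of a bound quinoline N-oxide can migrate from nitrogen to carbon, probably through X-ray exposure. The supplied structure still fits the map tolerably, so the wrong isomer and hydrogen bonds may be reported.

In sequencing the DNA pieces removed during repair, amplification can produce falsely short reads, probably because a primer settles on internal bases resembling its proper target. These reads align perfectly and pass as real cut sites. The cases share no chemistry, but in both an altered form survives routine inspection.

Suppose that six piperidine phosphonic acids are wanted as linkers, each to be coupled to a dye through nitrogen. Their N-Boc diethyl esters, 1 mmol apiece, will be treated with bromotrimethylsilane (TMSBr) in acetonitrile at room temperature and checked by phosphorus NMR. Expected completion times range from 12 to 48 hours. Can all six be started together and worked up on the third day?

That schedule assumes that a finished product is inert in the mixture that made it. But each flask holds two equivalents of released ethyl bromide, an agent of change like the beam or polymerase, and a freed amine on which it can act. A single phosphorus resonance, like a good fit or alignment, can conceal the result. Usable linker would be overestimated, and poor coupling blamed on the dye.

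Ethyl bromide can N-ethylate these amines even at room temperature without base, and evaporation cannot reverse it. Charge each flask with both 3-mercaptopropyl silica and triethylamine before adding about 5 mmol of TMSBr at 0 °C. Reasonable amounts, to be piloted, are 6 mmol of base and 2.5–3.3 g of silica loaded at 1.2 mmol/g. Follow each reaction by LC-MS, work it up when it finishes, and check for N-ethyl signals after desalting.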